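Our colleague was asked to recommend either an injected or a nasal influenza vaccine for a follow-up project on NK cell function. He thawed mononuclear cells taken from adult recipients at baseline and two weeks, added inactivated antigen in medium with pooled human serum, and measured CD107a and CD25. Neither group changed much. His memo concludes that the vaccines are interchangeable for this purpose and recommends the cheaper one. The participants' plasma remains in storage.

Serum pooled from adults carries enough anti-influenza IgG to induce both markers before anyone is vaccinated. Flat results are therefore expected and cannot establish that the products are equivalent. Two experiments should precede the purchase.

The more important one restores what his design left out, namely the recipients' own antibodies. He should culture each donor's baseline cells for six hours with their baseline or two-week plasma, with and without split antigen. He should then compare control-subtracted CD107a between plasmas for each vaccine separately. A gain is plausible after intramuscular injection but is not expected after nasal delivery. Reports conflict and include decreases, so he should check the direction again with four-week plasma or 18-hour cultures.

The second tests the cells. He should deplete part of his serum lot on protein G, verify this by ELISA, and measure the change in antigen-induced IFN-γ in intact and depleted serum. Results need stratifying by cytomegalovirus status, since a group rich in carriers may show little boost. CD25 cannot substitute, because it reflects IgG and type I interferon without measurably depending on IL-2.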